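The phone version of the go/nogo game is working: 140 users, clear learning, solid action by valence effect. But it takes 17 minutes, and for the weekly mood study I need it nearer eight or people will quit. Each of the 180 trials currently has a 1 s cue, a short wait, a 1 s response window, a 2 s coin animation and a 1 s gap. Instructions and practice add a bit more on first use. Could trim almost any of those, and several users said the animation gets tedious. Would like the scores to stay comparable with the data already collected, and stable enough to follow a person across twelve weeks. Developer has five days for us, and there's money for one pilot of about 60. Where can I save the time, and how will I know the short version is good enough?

Replace the animation with 0.75 s of static feedback, halve the gap and drop to 120 balanced trials. Your figures imply a wait of about 0.7 s, so that comes to just under eight minutes. Keep the cue, wait and response window, since time pressure can change the bias. Keep feedback on every trial too, since blocks without it may reduce pressing mainly for loss cues and inflate the bias relative to your existing scores.

Before the developer starts, rescore your 140 users on their first 120 trials and compare split-half reliability with the full version. If it falls badly, keep all 180 at the faster pace, which takes about twelve minutes, and consider fortnightly testing.

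Spend most of the five days on fresh, counterbalanced cue sets for each week, or people will simply remember the answers. Reduce repeat instructions to one screen.

Have your 60 pilot users play the long version once and the short version twice, a week apart, with new cues and counterbalanced order. Set the criteria beforehand: I'd want a mean bias difference within about 0.3 standard deviations, a correlation between versions close to the short version's retest correlation, and a retest ICC near 0.7.

This task often falls short of that ICC. Around 0.5, use hierarchical estimates or three-week averages to follow individuals, and much below that, stick to group conclusions. Compare with the old data using their first 120 trials, and model session number to allow for practice.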